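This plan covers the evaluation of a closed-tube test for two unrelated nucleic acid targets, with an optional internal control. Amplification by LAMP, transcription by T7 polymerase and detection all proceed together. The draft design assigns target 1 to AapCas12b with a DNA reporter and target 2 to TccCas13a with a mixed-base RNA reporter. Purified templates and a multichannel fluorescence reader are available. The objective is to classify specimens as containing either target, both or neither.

A classification based only on blank thresholds could label target 1 specimens as double positives. The reason is that AapCas12b, once triggered, can degrade many RNA reporters, and blanks never trigger it. Neither cleaner reagents nor BrCas12b removes this activity. Findings in combined assays conflict, so the design depends on a local check.

**Screen first.** Add only target 1 to the intended mixture and follow RNA fluorescence. Also cross every activated enzyme with every reporter at the operating temperature, each with a no-target partner. For Cas12b, combine about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer.

**Assign the channels.** Retain the draft if there is no crosstalk. Otherwise, read target 1 with AapCas12b and poly(T), and target 2 with HheCas13a and poly(U), which AapCas12b leaves intact. Adopt HheCas13a only after primer and guide screening yields a usable one-pot signal.

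**Add the control if required.** Use TccCas13a and mixed-base RNA. Where Cas12b lights that channel, it cannot carry an independent target, and target 1 must itself establish specimen validity. Absence of all signals invalidates the test. Reduce the poly(U) concentration if TccCas13a cuts it noticeably.

**Set the conditions.** Begin with one hour at 56 °C, each enzyme–guide complex at 80 nM and DNA reporter at 4 µM. Include poly(U) at 1 µM and mixed-base reporter at 2 µM as applicable.

**Confirm specificity.** Test blanks, single targets and all combinations. For each channel, calculate (signal − blank) / highest blank-corrected signal. The deciding requirement is a baseline target 2 channel when abundant target 1 is present alone. Replace the reporter if stray fluorescence there depends on active Cas12b and remains without Cas13a.

**Respect the limits.** Support for the three-channel format is narrow and covers clean DNA. Repeat the screen for other buffers, temperatures or Cas12 enzymes. Crude specimens and scarce target 2 amid excess target 1 need separate validation.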